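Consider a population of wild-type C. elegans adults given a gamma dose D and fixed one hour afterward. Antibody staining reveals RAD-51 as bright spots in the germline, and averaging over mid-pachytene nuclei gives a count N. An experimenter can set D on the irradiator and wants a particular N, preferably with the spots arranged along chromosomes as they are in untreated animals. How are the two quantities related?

A hasty derivation equates foci with breaks, adopts 2 to 2.3 breaks per nucleus per Gy, and overestimates induced foci about threefold. The resulting dose is much too low.

First, separate the sources of signal. Meiosis supplies a background B. Radiation adds Y breaks per Gy, of which a fraction f carry visible RAD-51 at fixation. Thus N ≈ B + fYD.

Second, ask what is known. Standard values of Y are inferred from low-dose crossover markers and mammalian cells, and nothing guarantees that f equals one. Fewer breaks may form, or some may be repaired quickly or without RAD-51. Staining gives only the product fY, so foci cannot be reported as breaks.

Third, obtain that product from focus counts. Typical totals are 12 at 10 Gy and 25 at 30 Gy. The slope is 13/20, or roughly 0.7 foci per Gy, and the intercept is roughly 5. Between 10 and 30 Gy, therefore:

D ≈ (N − 5) / 0.7

A target of 19 foci requires about 20 Gy.

Fourth, check the constants, which rest on one laboratory's work and have mixed support elsewhere. Give 0, 10, 20, 30 and 45 Gy at 22 to 24 hours after L4, and fix after one hour. Score at least six gonads per dose over two biological replicates, using deconvolved stacks with 0.2 micrometer steps. Convert tracks to counts by dividing their length by the mean focus diameter. Exclude apoptotic nuclei and stay in mid-pachytene, since premeiotic and late pachytene nuclei give fewer foci. Interpolate your dose and confirm it independently. Recalibrate whenever stage, strain, timing or imaging changes.

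Finally, the equation ignores position. Divide traced axes into thirds and expect about 80% of foci in the outer two, against 67% for uniform placement. This bias persists through 30 Gy but essentially vanishes at 60 Gy, so prefer 30 Gy or less.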